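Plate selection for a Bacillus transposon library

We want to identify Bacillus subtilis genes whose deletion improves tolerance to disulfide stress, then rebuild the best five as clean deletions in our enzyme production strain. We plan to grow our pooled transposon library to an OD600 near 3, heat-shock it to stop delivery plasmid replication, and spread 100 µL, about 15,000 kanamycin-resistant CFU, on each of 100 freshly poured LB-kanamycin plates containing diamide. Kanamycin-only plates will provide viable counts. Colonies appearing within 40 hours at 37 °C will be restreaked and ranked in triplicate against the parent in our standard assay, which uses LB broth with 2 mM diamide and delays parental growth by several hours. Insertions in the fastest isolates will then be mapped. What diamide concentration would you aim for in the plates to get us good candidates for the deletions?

Your 2 mM figure comes from broth, where millions of cells share the work of reducing diamide. A delay of several hours probably reflects, in large part, the time they need to bring it down to a tolerable level. On agar, each founder cell faces a large reservoir that keeps diffusing towards it. A dose that merely delays a culture could therefore prevent every colony from forming, including the modestly improved mutants you want.

The history of the plates and cells matters too. Diamide can be lost in warm agar and by reaction with the medium, so the effective dose depends on how you pour. Your plated cells will also be entering stationary phase and freshly heat-shocked, with stress defences that overlap those against diamide. That may help them at first, but it is unlikely to carry them through 40 hours. Kanamycin adds another pressure absent from the broth assay, although its resistance cassette is shared by all the insertion mutants and your retest should discard isolates that only cope better with the combination.

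Coverage is not a concern, since 1.5 million CFU should sample the nonessential genes many times over, provided the library is diverse. That number does create a risk at harsh doses, however. If no single disruption allows growth, the survivors will tend to be rare spontaneous mutants carrying an irrelevant insertion. They could rank beautifully in broth, because the real mutation travels with them, and then give you five deletions that do nothing.

I would expect the useful concentration to be well below 2 mM, with 0.5 mM as my best guess. I am fairly confident of the direction but not of the number, so set it with a small pilot at 0, 0.125, 0.25, 0.5, 1 and 2 mM, using the heat-shocked library, the intended inoculum and the same pouring routine. Choose the lowest dose that holds back the bulk of the library while leaving a few tens of distinct colonies per plate at 40 hours. Then, before choosing your five genes, transform each leading insertion into a fresh parent and confirm that the tolerance moves with it.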